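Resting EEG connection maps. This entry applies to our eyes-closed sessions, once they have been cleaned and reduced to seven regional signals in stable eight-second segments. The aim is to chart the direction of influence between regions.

1. Calculate partial directed coherence (PDC) with at least 100 phase-shuffled surrogates. Treat it as provisional, because a few nonlinear couplings can scatter significant but false links throughout the map.
2. Calculate partial mutual information on mixed embedding (PMIME), keeping nonzero scores, because it accommodates nonlinear influence.
3. Overlay the maps. Much greater PDC density with strong disagreement puts every PDC link in doubt.
4. Consider band-specific coupling, because it can break PMIME. If nonlinearity is also likely, record "unresolved".
5. Rehearse on simulated EEG with known connections, because laboratories' findings differ.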